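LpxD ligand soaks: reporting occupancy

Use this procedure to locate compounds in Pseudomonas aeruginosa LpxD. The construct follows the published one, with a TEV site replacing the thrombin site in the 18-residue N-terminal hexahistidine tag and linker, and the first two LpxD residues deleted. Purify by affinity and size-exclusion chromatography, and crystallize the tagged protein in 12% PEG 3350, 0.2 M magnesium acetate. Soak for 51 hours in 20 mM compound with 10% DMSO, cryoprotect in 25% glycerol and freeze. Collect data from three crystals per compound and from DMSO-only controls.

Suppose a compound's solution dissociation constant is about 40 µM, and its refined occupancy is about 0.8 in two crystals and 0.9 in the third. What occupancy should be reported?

At 20 mM, your compound is 500 times above its dissociation constant, which predicts 99.8% occupancy at equilibrium. Supply should be ample: roughly, a 1 µL drop holds 20 nmol, against 20 pmol of sites in a 100 µm crystal. Diffusion should take minutes to hours, comfortably within 51 hours.

The retained tag deserves a thought, since a tethered linker can lodge in an active site and compete at high local concentration. However, it would have to weaken binding about a hundredfold to bring occupancy down to 0.8, and more to prevent useful binding. Your construct has an altered linker, nothing here indicates that it occupies the pocket, and the compound evidently fills most sites in all three crystals. Your DMSO-only maps will show any ordered peptide there.

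Some compound could also wash out if the glycerol solution lacks it. A ligand this weak can dissociate within a second, although rebinding and diffusion slow its escape from the crystal. A brief dip might cause a modest loss, but that would still be part of the occupancy of the crystal you measured. The difference between 0.8 and 0.9 is also within the usual uncertainty from correlation with B-factors.

Report an occupancy of about 0.8, with a range of 0.8–0.9 across three crystals, and keep each crystal's refined value in its own model. Include the ligand and neighbouring B-factors and an omit map. There is no reason to replace the measured value with 1.0 on the strength of the solution affinity.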